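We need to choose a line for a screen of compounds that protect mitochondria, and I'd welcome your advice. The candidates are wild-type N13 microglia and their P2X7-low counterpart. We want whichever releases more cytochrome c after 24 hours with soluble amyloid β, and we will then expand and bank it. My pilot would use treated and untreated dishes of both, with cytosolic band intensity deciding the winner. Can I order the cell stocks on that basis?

That could have you banking the weaker responder. Expect wild type to look slightly lower in the cytosol despite losing roughly a third more from its mitochondria. Export in shed vesicles is likely, but whether cell injury explains the gap instead is unsettled.

Blot the pilot's mitochondrial fractions as well. After confirming that amyloid doesn't alter VDAC, express cytochrome c relative to it and try 100 × (1 − treated/untreated) for each candidate. Degradation or lower synthesis could be part of this figure. Bank the line with the consistently larger mitochondrial loss.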